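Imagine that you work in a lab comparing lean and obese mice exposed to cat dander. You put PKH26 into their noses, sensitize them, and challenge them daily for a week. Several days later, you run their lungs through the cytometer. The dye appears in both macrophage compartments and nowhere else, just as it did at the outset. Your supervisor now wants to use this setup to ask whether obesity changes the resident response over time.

Notice that you have never looked while the allergen was arriving. That is when dendritic cells can acquire the dye, perhaps by swallowing labeled cells, and the signal may be gone by your final harvest. Monocytes, eosinophils and neutrophils may give you no warning at all.

So, for each diet, take three or four labeled animals the day after dander challenges begin, and more as they finish. Bring along labeled saline controls, plus a dander-exposed mouse without dye for background. Use CD64 and MerTK to tell dendritic cells from macrophages first. Only then count the red cells and divide by each population's total. If dendritic cells light up, exclude them more stringently and ask whether your diet effect remains. Color alone will no longer establish residency.

What about that dye in the interstitial compartment? Don't discard the experiment. Check for stray alveolar cells with Siglec-F, measure the starting fraction, and compare later samples with it.

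We know little about how widely this uptake occurs, so let your own challenge samples tell you its size.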